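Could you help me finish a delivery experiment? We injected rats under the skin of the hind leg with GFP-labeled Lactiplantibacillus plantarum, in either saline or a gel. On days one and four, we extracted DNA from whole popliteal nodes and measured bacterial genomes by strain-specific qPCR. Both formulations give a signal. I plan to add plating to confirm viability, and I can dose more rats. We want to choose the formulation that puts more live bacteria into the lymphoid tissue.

Add the plating, but pair it with microscopy. Your DNA extract and your plated homogenate both include the capsule and adjoining lymphatics, even after careful cleaning. The assays could therefore agree on a formulation that merely strands bacteria at the surface. Such bacteria can account for hundreds to a thousand colonies, though the evidence for that size is narrow and you need to check it in your rats.

1. For each formulation and day, reserve some rats for culture and others for histology. Keep the tissue around the histology nodes attached.

2. Run pilot plates to estimate N, the bacteria per node. Examining a fraction f should reveal about N × f, with an exp(−N × f) chance of none if they are randomly spread. Clusters are easier to miss, and low loads may demand sections through the full node.

3. At 4°C, fix for 24 hours in 4% paraformaldehyde, then soak for 24 hours in 30% sucrose. Embed, freeze and take 10 µm longitudinal sections at multiple levels.

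4. Label B-cell and T-cell zones with rat-reactive B220 and CD3 antibodies in colors separable from GFP, and add DAPI. If GFP is faint, mScarlet may be easier to find.

5. Scan each section completely at roughly 40×, out through the attached tissue. This step decides your comparison. Score every intact bacterium as lying in surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Give each rat's counts and its proportion within lymphoid tissue.

6. Establish background in rats given nonfluorescent bacteria, and test GFP retention on nonselective plates. An antibody against the bacterium can verify identity, but will label fragments too. An optional CD11c stain can hint at dendritic cell transport.

Favor the formulation with positive cultures and more intact bacteria in the B-cell and T-cell zones for the tissue examined. Fluorescence cannot certify that a particular cell is living, and growth with purely peripheral sightings leaves entry unproven. Judge each day separately, since the distribution can change.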